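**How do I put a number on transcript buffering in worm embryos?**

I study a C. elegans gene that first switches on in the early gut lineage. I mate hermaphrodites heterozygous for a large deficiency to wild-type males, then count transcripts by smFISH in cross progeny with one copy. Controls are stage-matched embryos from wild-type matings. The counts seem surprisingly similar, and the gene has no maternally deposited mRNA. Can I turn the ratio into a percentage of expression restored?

**Best answer**

You can, but you need another cross first. Although your transcript is zygotic, the machinery that switches it on comes partly from the oocyte. A hermaphrodite with a large deficiency has a reduced dose of many genes, and her oocytes may support higher expression of yours. Modest buffering could then pass for complete restoration.

Mate deficiency-carrying males to hermaphrodites of the same genotype as your control mothers. Confirm which embryos have one copy, since self progeny and some cross progeny will have two. Run your current mating and the controls at the same time.

For each direction, compute R = mean one-copy count / mean control count. The percentage restored is 100 × (2R − 1). Resample whole embryos to obtain intervals for the two ratios and the gap between them. Close agreement means direction matters little. If they disagree, show both and base your conclusion on the paternal deficiency.

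The evidence for this concern is limited and comes from flies. Your deficiency might raise expression, lower it or do nothing, and the paired crosses will tell you which.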